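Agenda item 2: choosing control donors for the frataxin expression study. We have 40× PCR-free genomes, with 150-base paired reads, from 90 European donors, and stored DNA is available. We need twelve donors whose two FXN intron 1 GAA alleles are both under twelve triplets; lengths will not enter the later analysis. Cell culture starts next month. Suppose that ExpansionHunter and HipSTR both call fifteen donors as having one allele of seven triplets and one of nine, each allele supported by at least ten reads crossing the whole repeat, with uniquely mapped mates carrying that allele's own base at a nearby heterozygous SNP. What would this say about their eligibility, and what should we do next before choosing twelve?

The serious error at FXN would be enrolling an expansion carrier, and roughly one carrier among ninety Europeans would be unsurprising. Short reads cannot span a large GAA expansion, so a carrier can be miscalled as homozygous for the short allele. That failure requires an unseen chromosome, however. These donors would each show two different lengths, of 21 and 27 bases, both fitting comfortably within a 150-base read with ample flanking sequence.

Could one length be a slippage artefact of the other, leaving an expansion hidden? PCR-free preparation makes stutter uncommon, and ten reads with the same two-triplet error would be remarkable. More decisively, stutter products would carry their parent allele's SNP base. Here each length travels with its own base, so both chromosomes are accounted for.

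Mismapping deserves consideration because the repeat lies within an Alu element, and agreement between two callers using the same alignments would not exclude it. The uniquely mapped mates answer that objection by anchoring the reads at FXN. Somatic instability is chiefly a property of long repeats and is no practical concern at these lengths. Even a sizing error of one triplet would leave both alleles below twelve, and exact lengths play no later part. Repeat-primed or long-range PCR would therefore consume stored DNA without a realistic prospect of changing eligibility.

All fifteen donors would meet the criterion, and I would be highly confident of that. Choose twelve from among them and proceed to culture next month, with no further repeat genotyping.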